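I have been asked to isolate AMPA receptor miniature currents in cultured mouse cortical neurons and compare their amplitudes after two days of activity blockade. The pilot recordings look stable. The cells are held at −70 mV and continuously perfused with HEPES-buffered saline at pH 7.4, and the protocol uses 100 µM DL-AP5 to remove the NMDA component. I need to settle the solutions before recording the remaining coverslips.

Most people would keep the DL-AP5, and so will I. Its L-isomer potentiates the acid-sensing channel ASIC1a, which matters at about pH 6.6–7.2. For mild acid steps or an acidotic injury assay, I would want pure D-AP5 and an ASIC control. My cells sit at a steady pH 7.4, however, where that direct effect is negligible. The racemate supplies 50 µM D-AP5, which is what I need. I will check the final pH as usual, record both groups in the same solution and compare their amplitudes.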